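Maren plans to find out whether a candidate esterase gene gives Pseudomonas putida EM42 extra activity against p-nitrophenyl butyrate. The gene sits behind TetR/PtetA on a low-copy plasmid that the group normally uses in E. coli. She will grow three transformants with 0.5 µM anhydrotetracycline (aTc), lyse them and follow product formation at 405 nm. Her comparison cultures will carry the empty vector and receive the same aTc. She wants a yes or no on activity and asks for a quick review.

A Tet plasmid moving from E. coli into P. putida deserves a second look. At least one TetR/PtetA cassette that responds properly in E. coli runs almost constantly in an EM42-derived strain, even at low copy number. Labs differ in what they find, and other Tet designs do switch in this species. Anyone who needs untreated cells to be off should therefore test their exact cassette and backbone in their own strain, using GFP with and without aTc.

That need arises when uninduced cells are the negative control, or when expression must begin at a chosen time. Maren's negative control is the empty vector. Those cells lack the cloned gene, so they cannot express it however the promoter behaves, and her question involves no timing. Extra activity means the same thing whether the enzyme appears after aTc or is there all along.

Her routine assay is the right one:

1. Grow three independent transformants with the gene and three with the empty vector in the same medium.
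2. Give all six cultures 0.5 µM aTc at a similar density, and harvest them after the same interval.
3. Lyse them identically, clear the lysates and measure total protein.
4. Add substrate and record the initial linear rise in absorbance at 405 nm, including a blank without lysate for spontaneous hydrolysis.
5. Subtract the blank rate and divide by the amount of protein in each reaction.
6. Compare the two groups. The empty-vector rate accounts for the host's own esterases under the same aTc treatment.

A rate clearly above the control, beyond the spread among transformants, shows that the gene adds activity against this substrate. Maren should run the experiment as planned.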